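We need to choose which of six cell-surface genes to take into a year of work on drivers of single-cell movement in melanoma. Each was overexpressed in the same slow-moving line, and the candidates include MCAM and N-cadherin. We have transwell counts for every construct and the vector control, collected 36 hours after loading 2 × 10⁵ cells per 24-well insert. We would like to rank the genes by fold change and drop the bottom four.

Each count arises from two events: a cell gets free of its neighbors, and then it crosses a pore. As a rough model, M = N × f × p, where N is the number seeded, f is the fraction free to leave, and p is a free cell's chance of crossing in the allotted time. With equal seeding, fold change = (f_test ÷ f_control) × (p_test ÷ p_control).

You want to rank by the second factor. A gene that strengthens cell-cell adhesion can shrink the first enough to send your best candidate to the bottom.

Contact depends on coverage, which is N × cell footprint ÷ membrane area. For 15 µm cells on 0.33 cm², your seeding fills the surface, and 36 hours allows ample aggregation. The existing counts cannot separate f from p, so remeasure with f near one before dropping anything.

1. Seed every line at 2 × 10⁴ per insert, about 10% coverage, despite their slowness. Include a parallel set at 2 × 10⁵.
2. Try 4, 8 and 16 hours with all lines, keeping below the doubling time.
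3. View the upper faces before swabbing. Take the earliest countable time at which the sparse cells are mostly single.
4. Remedy low numbers by counting whole membranes and adding inserts before raising density or duration.
5. Compute construct-to-vector ratios for each density and time, and compare densities at equal times. Agreement argues against a crowding effect. Report disagreements without pooling.
6. Rank the genes by their sparse ratios.
7. Check adhesion by shaking single cells in a nonadhesive dish at about 80 rpm for 15 minutes and counting clusters exceeding ten cells.
8. For shed proteins, place each line's conditioned medium beneath parental cells, since soluble and surface forms may act oppositely.

Evidence for reversal is slim, and adhesion is its likely but unproven cause. Your paired densities will show whether crowding affects this ranking.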